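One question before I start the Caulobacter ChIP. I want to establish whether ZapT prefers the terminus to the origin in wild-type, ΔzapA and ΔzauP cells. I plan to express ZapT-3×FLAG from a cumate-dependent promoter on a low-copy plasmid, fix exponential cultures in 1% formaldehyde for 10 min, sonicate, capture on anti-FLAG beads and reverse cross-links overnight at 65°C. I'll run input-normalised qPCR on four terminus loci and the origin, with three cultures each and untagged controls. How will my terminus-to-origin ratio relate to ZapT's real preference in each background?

The main thing I'd weigh is ZapT abundance. A plasmid and a foreign promoter could supply more than the native level, filling the preferred sites and spilling onto weaker ones. That would usually compress your terminus-to-origin ratio. To erase the preference, origin occupancy would have to approach terminus occupancy, and to invent one, the excess protein would have to acquire a new selectivity for the terminus. Neither is likely with a low-copy, tunable construct at modest induction. Use the same cumate concentration throughout and check on a FLAG blot that the strains express comparable amounts.

The deletions could also alter cell length or replication state, changing the relative numbers of origins and termini. Normalising each locus to its own input in each strain accounts for that. Losing ZapA or ZauP may disperse ZapT or detach it from the division site, but ChIP reports which DNA it occupies wherever that DNA lies in the cell, so the measurement remains valid.

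Your ratio should therefore give a fair reading of ZapT's preference in each background, and I'd go ahead. I expect it to be clearly above one in wild type and probably in both mutants, since ZapT has its own DNA-binding domain. Agreement across the four terminus loci, well above the untagged controls, would establish the preference. Treat the exact fold value as relative enrichment at your expression level, since background recovery at the origin will tend to make it an underestimate.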